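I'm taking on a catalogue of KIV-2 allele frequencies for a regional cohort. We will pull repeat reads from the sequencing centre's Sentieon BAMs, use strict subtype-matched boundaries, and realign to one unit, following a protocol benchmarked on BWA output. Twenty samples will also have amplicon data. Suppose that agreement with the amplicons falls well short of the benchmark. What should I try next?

I would be tempted to tune the caller, but it sits below a step that chooses its input, and that step isn't the benchmarked one. Adjustments below such a choice can't restore excluded evidence, and can't reliably tell wrongly included evidence from the real thing.

The centre's alignment chooses which reads count as KIV-2. My catalogue could therefore gain alleles from neighbouring kringles and miss real ones. Raising the calling threshold would sacrifice true low-fraction variants along with the false.

Since the first alignment's effect outlasts realignment to one unit, that is what I should replace. I'll remap all raw reads from the twenty to the whole genome, using the benchmark's exact BWA version, options and reference, then extract and rescore. Agreement should improve if this is the cause, though I won't know whether software, settings or reference was responsible. The whole cohort then gets the same treatment.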